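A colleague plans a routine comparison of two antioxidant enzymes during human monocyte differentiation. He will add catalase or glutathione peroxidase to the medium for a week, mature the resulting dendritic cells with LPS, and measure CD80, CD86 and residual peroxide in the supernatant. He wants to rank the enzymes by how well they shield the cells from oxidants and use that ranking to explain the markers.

The natural first move is to rank the enzymes by leftover peroxide, but that ranks only their effect on the medium. A week of catalase at 1000 U/mL leaves about two-thirds of the control H₂O₂ outside these cells and about 1.6 times the control oxidant signal inside. Internal oxidants are partly responsible for the reduced CD86. Glutathione peroxidase at 250 U/mL lowers CD80/CD86 less strongly, and its intracellular effect needs its own measurement.

He should add an intracellular oxidant dye to every culture's readouts, referenced to the same donor's untreated cells. The catalase and enzyme-free arms need vehicle, 20 nM MitoQ and 10 µM diphenyleneiodonium groups straight away, with signal, markers and viability read on day 7. A falling signal with marker recovery in living cells implicates intracellular oxidants. He should also include inactivated catalase and screen the stocks for endotoxin.

For glutathione peroxidase, the dye decides the next step. If the signal does not rise, he should report both compartments and hold off on inhibitors. If it rises, he should extend the inhibitor groups to that enzyme.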